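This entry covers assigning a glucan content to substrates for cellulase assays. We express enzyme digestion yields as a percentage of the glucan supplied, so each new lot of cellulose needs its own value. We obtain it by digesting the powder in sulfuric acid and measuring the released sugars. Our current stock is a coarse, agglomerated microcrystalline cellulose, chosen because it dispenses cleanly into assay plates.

Mill this stock and start with a four-hour acid swell. The customary hour can leave such grades partly intact, understating glucan and flattering every enzyme yield.

1. Ball-mill and then dry the powder, to open the agglomerates and remove moisture.
2. Mix accurately weighed triplicates of about 5 mg with 50 µL of 72% (w/w) sulfuric acid. Wet everything, because dry pockets escape hydrolysis.
3. Leave for four hours at room temperature so the acid can penetrate. Xylose and mannose should tolerate this, but warmer conditions may damage them.
4. Carefully add 1.45 mL of water and autoclave for one hour at 121 °C, including sugar standards to correct for losses.
5. Centrifuge to reveal residue, and assay the liquid.
6. Calculate glucan % as 100 × glucose mass released × 0.90 ÷ (dry mass × fractional standard recovery). Report any shortfall in total polymers, which normalising would erase.
7. Check new products against a one-hour swell and an easily digested cellulose, because four hours is provisional. Extra glucose favours the longer swell, while reduced xylose indicates damage.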